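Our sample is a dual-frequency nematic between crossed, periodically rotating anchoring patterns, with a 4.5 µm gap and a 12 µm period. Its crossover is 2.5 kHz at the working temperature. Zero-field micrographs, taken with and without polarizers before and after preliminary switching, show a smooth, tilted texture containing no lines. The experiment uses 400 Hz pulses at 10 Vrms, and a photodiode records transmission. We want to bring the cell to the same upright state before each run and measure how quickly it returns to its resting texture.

We will prepare each run with the ordinary low-frequency pulse. That preparation becomes unreliable when a cell holds a metastable disclination network, whose structure can outlast bulk reorientation and reappear at zero field. Such a cell first needs a downward sweep through crossover to destabilize its lines. This sample is line-free both before and after switching, even when viewed without polarizers, and the experiment includes no high-frequency drive to write a network. There is nothing to erase, so direct drive is appropriate.

1. We will let the stage reach its set temperature and keep it there, since viscosity and elastic constants both affect the relaxation time.
2. We will record the detector's dark signal and the resting transmission between crossed polarizers, using a spot that covers many pattern periods.
3. We will apply 400 Hz at 10 Vrms. This is well below crossover, so the dielectric anisotropy is positive and the bulk director stands up. The pulse will last until transmission is steady.
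4. We will set the voltage to zero and record until transmission settles at its resting value, sampling fast enough to resolve the earliest changes.
5. We will define recovery time as the interval from switch-off until the signal enters and stays within a band around its resting value. The band's half-width will be 10% of the difference between the driven and resting signals. This definition allows for oscillations as the optical retardation changes.
6. We will repeat the pulse at several positions, allowing full recovery between runs, and report the mean and spread along with temperature, gap and drive settings.

As routine checks, we will plot recovery time against run order to reveal drift and compare a final micrograph with the starting image. The result will be reported as the optical recovery time of the line-free texture.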